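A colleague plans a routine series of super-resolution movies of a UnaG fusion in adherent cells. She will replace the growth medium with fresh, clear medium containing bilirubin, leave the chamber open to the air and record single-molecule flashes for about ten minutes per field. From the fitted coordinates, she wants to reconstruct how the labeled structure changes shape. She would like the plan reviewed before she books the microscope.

The bilirubin is right, but the medium should also have its oxygen removed. UnaG loses fluorescence chiefly through light-driven oxidation of its ligand and regains it by taking up another. Aeration therefore cuts each flash short, and it is unnecessary for continued blinking. Glucose oxidase extends the bright state of the isolated protein about fivefold and gives brighter molecules in fixed cells. She should not quote that factor for live cells, where the size of the benefit is undetermined.

Nor does air guarantee healthy cells. Unprotected Cos7 cells cease moving under prolonged illumination at 300 W/cm², which would defeat a study of changing shape. With the enzymes and bilirubin, they live for more than 3 hours after as much as 15 minutes of that light. It is unclear which additive is responsible, so she should include them all.

I recommend these revisions. First, she should supplement phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8, 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin. Second, she should use 488-nm light at around 300 W/cm², with no ultraviolet activation.

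Third, she should inspect the raw frames for overlapping spots. Lowering bilirubin is the first thing to try, although it slows acquisition, and omitting it would blur anything that moves. If she needs an image every second, she can keep the crowded frames and analyze them with a high-density method. She should also expect recovery to slow as the movie proceeds.

Finally, she should track movement, shape and viability after a ten-minute dose, with unilluminated dishes in the new medium and in ordinary medium for comparison. Her cells may be less well protected than Cos7, and living cells are not necessarily behaving normally.

Provided that the shape changes do not require oxygen and the cells cope with the medium, she should go ahead with the revised plan.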